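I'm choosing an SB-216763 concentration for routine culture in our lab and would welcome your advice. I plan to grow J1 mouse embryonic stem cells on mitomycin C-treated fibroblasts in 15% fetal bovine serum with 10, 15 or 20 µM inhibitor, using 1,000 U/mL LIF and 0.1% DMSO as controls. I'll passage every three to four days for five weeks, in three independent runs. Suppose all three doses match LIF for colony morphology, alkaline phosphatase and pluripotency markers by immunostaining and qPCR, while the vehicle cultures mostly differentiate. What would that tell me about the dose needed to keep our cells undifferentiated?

Let's sketch the response against dose. At zero we have mostly differentiated cultures, and at 10, 15 and 20 µM we have a flat line level with LIF. Five weeks gives us roughly nine to twelve passages, so we are well beyond any lingering effect of the starting conditions.

Could the feeders and serum be doing the work? Fibroblasts do supply LIF and other support, but to explain our result they would have to maintain the cells by themselves. The vehicle cultures share that support and mostly differentiate, so the inhibitor is making the difference, although it may well need the feeders' help.

Could J1 cells be unusually responsive? Mouse lines do differ in their response to GSK3 inhibition, which would matter if we were recommending a dose for other lines. Here we are choosing one for the very cells we tested, so that possibility leaves our decision unchanged.

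We can conclude that 10 µM is sufficient to keep your J1 cells undifferentiated by these measures for five weeks on feeders in 15% serum, and that 15 or 20 µM adds no detectable benefit. All three doses sit on the plateau, so the minimum is at or below 10 µM and we have not located it. I would use 10 µM routinely, which also limits cost and off-target exposure. If we want the lowest effective dose, we can run 1, 2.5, 5 and 7.5 µM alongside it with the same controls.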